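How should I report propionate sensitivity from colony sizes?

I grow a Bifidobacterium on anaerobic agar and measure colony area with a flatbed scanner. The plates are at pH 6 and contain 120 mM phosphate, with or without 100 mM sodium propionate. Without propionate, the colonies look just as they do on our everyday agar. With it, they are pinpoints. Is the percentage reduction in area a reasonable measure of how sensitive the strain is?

The 120 mM phosphate stands out, because it is present in every plate where you tested propionate. Concentrated buffer can make an organic acid far more inhibitory while doing no visible harm alone. Your normal control colonies therefore cannot tell you whether propionate would produce pinpoints without it.

Pour plates with and without propionate at 0, 10, 50 and 120 mM phosphate, adjusting each complete medium to pH 6. Spread three independent cultures at similar, low densities. Check surface pH after anaerobic equilibration and beside the colonies after growth.

For each culture and phosphate level, divide mean area with propionate by mean area without it. Test whether this ratio changes by fitting log mean area against propionate, phosphate and their interaction.

Report your percentage from the least buffered agar that stays within roughly 0.3 pH units, if adjacent levels agree. Otherwise, give every level with its final pH, since local acidification could also matter.

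The evidence for this effect is thin and comes from broth, so these plates are how you find out whether it affects your strain.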